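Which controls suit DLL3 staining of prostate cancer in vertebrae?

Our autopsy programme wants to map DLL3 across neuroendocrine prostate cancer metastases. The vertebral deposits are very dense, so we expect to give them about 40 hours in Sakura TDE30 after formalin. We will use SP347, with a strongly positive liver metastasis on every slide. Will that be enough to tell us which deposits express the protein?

Best answer: No. Your liver control skips the acid, so it cannot reveal what decalcification does. Exposures of that length reduce real DLL3 staining in formalin-fixed cell blocks. They can add spurious membranous staining as well, though that observation covers a lone cell line and has no numbers behind it. How far either applies to vertebrae is unknown.

I would change to Kristensen solution, made from 8 N formic acid and 1 N sodium formate mixed 1:1. Cell blocks tolerate 24–48 hours of it without detectable loss.

Then give known negative and low-positive tissue 24 hours in formalin. Bisect each, and send one piece through your longest decalcification while the other bypasses it. Stain them all with SP347 and a negative reagent control. A negative that turns positive exposes false staining, probably detection background if the reagent control looks the same. A low-positive that dims tells you that faint or blank deposits could be under-scored.

Map the vertebrae normally once both pairs match. Until then, leave membranous-only, weak and negative deposits unclassified and sample tumour that needs no decalcifying.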